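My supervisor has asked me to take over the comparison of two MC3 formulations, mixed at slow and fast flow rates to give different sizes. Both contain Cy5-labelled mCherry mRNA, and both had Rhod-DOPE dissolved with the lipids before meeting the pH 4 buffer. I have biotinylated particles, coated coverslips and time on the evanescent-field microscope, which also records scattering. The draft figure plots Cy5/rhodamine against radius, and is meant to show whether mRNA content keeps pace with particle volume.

Before booking anything, I need to decide what uniform loading would look like on that figure. With a surface dye, it would be a line rising in proportion to radius. However, Rhod-DOPE shares the RNA's negative charge, and positively charged MC3 probably buries both during assembly. I therefore expect two volume signals and a nearly horizontal line. If I read that with a surface dye in mind, I would wrongly conclude that doubling the radius halves the mRNA concentration.

So I must measure the dye's exponent, which first requires radii that owe nothing to fluorescence. I will tether the particles, image their scattering in 0–30% iodixanol, and normalize to silica beads of known size. A Rayleigh–Gans–Debye fit will give radius and refractive index. Bad fits go out, as do sizes beyond the point where scattering stops climbing.

Next, both scattering and fluorescence need correcting for the fading field, which shortchanges tall particles and lowers the slopes. For fluorescence, I divide by exp(−z/d) averaged over the particle, z being height and d the intensity decay length. Particles with no mRNA, perhaps one in ten, get their own analysis.

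Then I fit log intensity on log radius for each formulation, calling the Cy5 slope a and the rhodamine slope b. Values near 3 indicate volume and values near 2 indicate area. An a slightly over 3 is reasonable, because an empty shell of thickness t gives 3r/(r−t). The figure should follow (r₂/r₁)^(a−b).

As a check that hardly depends on sizing, I will plot log rhodamine against log Cy5. Under uniform loading, a slope of 1 supports volume and 2/3 supports area. I will not make anything of a mild droop in intensity/r³, since noisy radii do that anyway.

Finally, I need a labelled PEG-lipid batch, which should return an exponent near 2. Even then, I will have shown only scaling. The interior location and the electrostatic cause will remain interpretations.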